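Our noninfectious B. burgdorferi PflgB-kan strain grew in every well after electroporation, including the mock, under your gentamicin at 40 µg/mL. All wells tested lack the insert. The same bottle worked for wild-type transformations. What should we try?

My best bet is that the kanamycin cassette itself is letting the recipient grow. PflgB-kan (aphI) can raise the gentamicin MIC roughly fourfold, enough for untransformed cells to survive 40 µg/mL. That fits growth in the mock, and your wild-type results largely clear the bottle. Repeat with kanamycin at 200 µg/mL and gentamicin at 80 µg/mL or more. Cells carrying aacC1 tolerate far more, so 160 µg/mL is a reasonable margin, but titrate first, since the dose may vary with strain and inoculum.

Check a few wells by dark-field microscopy, since contaminants can also turn the medium yellow. Then inoculate the recipient, wild type and an aacC1 strain in duplicate at 10^4 cells/mL into 0, 20, 40, 80, 160 and 320 µg/mL gentamicin and follow motility and colour for a week. Choose a dose that stops the recipient but leaves the aacC1 strain growing well, and keep a mock throughout the new selection.

If the recipient grows at every dose, it could carry aacC1 from an earlier construction step or a mixed stock. Run an aacC1 PCR on the mock and the untouched freezer stock, with wild-type and no-template controls. If the stock is positive, get a verified stock or reclone and screen for a sensitive isolate. If it is negative but highly resistant, suspect a spontaneous mutant and return to an earlier passage. If recipient and wild type both die at 40 µg/mL, suspect a dosing error or too many cells per well, and repeat with fresh selective medium and a more dilute inoculum. For contaminants, replace the electroporation solutions and start a clean culture.

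The fallback is PflgB-aadA with streptomycin at 100 µg/mL, once you have confirmed sensitivity. I would not screen more of these wells unless they survive passage at the higher dose while the parent dies.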